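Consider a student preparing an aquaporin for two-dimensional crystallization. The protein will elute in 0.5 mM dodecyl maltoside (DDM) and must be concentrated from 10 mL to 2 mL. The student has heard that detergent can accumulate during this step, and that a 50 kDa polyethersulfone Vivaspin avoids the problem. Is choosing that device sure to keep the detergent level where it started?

Detergent retention is a property of a particular concentrator at a particular starting concentration, and it cannot be read from the nominal cutoff. For protein-free 0.5 mM DDM, the remedy does work: a fivefold spin leaves the level unchanged in the 50 kDa Vivaspin, while roughly tripling it in a 30 kDa Vivaspin or a 50 kDa cellulose Amicon.

The assurance stops short of the real sample. Protein or lipid may change retention, and laboratories differ somewhat. Moreover, bound detergent, usually under 2 g per gram of protein, concentrates along with the aquaporin even when free detergent passes.

The student should first concentrate buffer alone fivefold at the working temperature and assay it before and after by proton NMR, comparing the 5.34 ppm signal per proton with 1 mM DSS and correcting for dilution. The final concentration times 2 mL, plus the bound amount, gives an estimate to confirm once with the aquaporin itself. The right course is to use the 50 kDa Vivaspin, provided it retains the protein, and let measured detergent determine any top-up.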